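A hasty reader, seeing the same muscle oxygen saturation at two near-infrared detector spacings, would decide that overlying fat makes no difference. Yet both light paths cross the fat, which changes little during exercise and probably dampens both readings. Agreement cannot expose an influence that acts on both sides of a comparison.

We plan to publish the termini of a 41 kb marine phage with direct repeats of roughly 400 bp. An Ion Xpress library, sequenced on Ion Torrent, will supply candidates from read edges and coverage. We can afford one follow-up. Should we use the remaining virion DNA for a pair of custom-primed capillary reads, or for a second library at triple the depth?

Ask which option escapes the step on which the existing evidence depends. Repeating that step reduces noise but preserves any bias.

| Muscle | Phage |
|---|---|
| Two spacings | Edge peak and coverage step |
| Both sample fat | Both sample library fragments |
| Oxygen fall understated | Repeat length understated |

A deeper library could simply sharpen a misplaced peak. The match is imperfect, though. Fat thickness can be measured, whereas the cause of the sequencing error is unknown, so the library must be bypassed.

Choose the capillary reads. With this kit, a reproducible peak backed by a coverage step can be about 75 bp inside the terminus. That figure rests on few genomes and is no upper limit.

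Place an outward-facing primer within the repeat, 150–250 bp from each candidate, and Sanger-sequence the virion DNA directly. The terminus precedes the untemplated A where the signal roughly halves. Read both ends, since one can be exact while the other is wrong. Until then, label the coordinates approximate and the length a likely minimum.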